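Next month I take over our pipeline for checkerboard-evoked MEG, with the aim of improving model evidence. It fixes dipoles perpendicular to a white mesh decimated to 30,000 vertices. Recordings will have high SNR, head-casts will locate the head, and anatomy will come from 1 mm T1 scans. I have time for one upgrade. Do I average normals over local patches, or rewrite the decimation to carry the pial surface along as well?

Co-registration is everyone's first suspect, but the casts should keep it tight. I'm more struck that one option merely polishes a proxy. Polishing removes scatter while leaving any mismatch between proxy and target, and the adjustment may be too slight to register at all.

My proxy is the perpendicular to the white boundary, and my target is current along cortical columns, which needn't cross that boundary squarely. Averaging shifts orientations about 10°, against a detection limit near 15°. Probably for these reasons it yields no better fit, and nor does restoring full-resolution normals. I'd have spent my only upgrade for nothing.

I'll rewrite the decimation, because that allows link vectors between the surfaces. These depart from white normals by about 25° and generally fit better, though the evidence is narrow. The surfaces must start with matching vertices, and I must remove the same ones from each and share the triangulation, since separate decimation would destroy the pairing. At each white position w, with pial partner p, I'll set the orientation to (p − w)/‖p − w‖. Then I'll rebuild the lead fields and invert identical data both ways, treating a free energy rise above 3 as a gain.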